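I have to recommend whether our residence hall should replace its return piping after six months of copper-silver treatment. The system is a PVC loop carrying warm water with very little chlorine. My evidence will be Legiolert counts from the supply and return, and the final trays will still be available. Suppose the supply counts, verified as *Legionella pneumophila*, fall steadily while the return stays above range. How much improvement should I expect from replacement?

You can't forecast any improvement until you know what is in the return wells. In plumbing like yours, false positives can hold one port at saturation while another tracks real *L. pneumophila*. That is documented for only one port, so yours could still be a true reservoir, but the supply verification cannot tell you.

Stop those final trays from being thrown out. From each, have five to ten positive wells chosen at random and tested by *L. pneumophila* qPCR. Request a spiked aliquot, with dilution or purification and a rerun if it fails.

Given the expense of repiping, also collect 1 L per port and concentrate 850 mL on a 0.45 µm filter for qPCR and culture. Plate on buffered charcoal yeast extract agar, with and without 30 minutes at 50°C, and incubate at 36°C for 5 days. Remember that qPCR also detects dead cells. Protect vulnerable residents meanwhile.

If the return wells confirm, pursue remediation there. If they fail while the spike amplifies, set aside the return counts and base the spending decision on plates and confirmed results.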